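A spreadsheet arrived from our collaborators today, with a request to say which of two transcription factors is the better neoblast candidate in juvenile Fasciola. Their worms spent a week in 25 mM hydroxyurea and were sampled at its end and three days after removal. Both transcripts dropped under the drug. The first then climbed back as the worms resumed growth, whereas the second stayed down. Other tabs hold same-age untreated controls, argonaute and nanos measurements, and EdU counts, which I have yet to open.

The first looks tidier, but it only wins if the dividing cells came back, and renewed growth cannot tell me that. With so long and strong an exposure, I should expect labelled nuclei to remain several times scarcer than in controls three days later. A gene restricted to those cells would then behave like the second factor.

The unopened tabs will decide it. After checking that the EdU schedules match, I will calculate treated over same-age untreated for the counts, both markers and both factors at each time point. The markers give me the expected depth of the drop, which need not equal the drop in nuclei.

If EdU and the markers are still down, I will recommend the second factor, and read the first as probably responding to growth or the end of drug stress. Only if proliferation has returned can I hold a missing rebound against a gene. I need to look, because lasting suppression is thinly documented and its effect on transcripts is inferred. I will also suggest checking whether the favoured transcript falls in serum-deprived worms and co-localises with neoblast markers.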